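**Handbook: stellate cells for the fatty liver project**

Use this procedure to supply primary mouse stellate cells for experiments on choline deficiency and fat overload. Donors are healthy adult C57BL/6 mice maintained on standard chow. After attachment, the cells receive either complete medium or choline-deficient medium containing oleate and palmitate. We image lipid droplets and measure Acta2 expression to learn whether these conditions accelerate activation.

Mice that have eaten a choline-deficient, amino acid-defined, high-fat diet for many weeks probably carry gut bacteria in their livers, and their preparations need antibiotics in all buffers from digestion onward. Our donors eat chow, and the nutritional treatment begins in the dish. The standard isolation therefore applies.

1. Prepare sterile instruments and filtered buffers without added antibiotics. With healthy donors, contamination mainly comes from handling and reagents, which aseptic technique controls.
2. Perfuse with EGTA solution, taking care not to nick the intestine. This clears blood and loosens calcium-dependent cell junctions.
3. Perfuse with collagenase and dispase at the usual strength for normal liver, then mince and finish digestion at 37°C. There is no scar tissue to justify extra enzyme.
4. Strain and wash the suspension, then run the Nycodenz gradient. Stellate cells collect near the top because their lipid stores make them buoyant.
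5. Sort on blue autofluorescence under 405 nm excitation, which detects stored vitamin A. An additional green collection gate is unnecessary, because the hypertrophied cells it captures are a feature of diseased donors.
6. Count live cells in a haemocytometer and plate them the same day. Sorter event totals overstate recovery, and delays reduce viability.
7. Stain a spare well for desmin. This checks cell identity independently of the signal used for sorting.
8. Let the cells attach in the laboratory's normal medium, then divide each donor's wells between the two treatments. Match the albumin carrier and the time in culture, since stellate cells activate on plastic even without treatment.
9. Check the wells at each feeding. If one becomes cloudy, discard it and review reagents and handling, as these are the likeliest sources here.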